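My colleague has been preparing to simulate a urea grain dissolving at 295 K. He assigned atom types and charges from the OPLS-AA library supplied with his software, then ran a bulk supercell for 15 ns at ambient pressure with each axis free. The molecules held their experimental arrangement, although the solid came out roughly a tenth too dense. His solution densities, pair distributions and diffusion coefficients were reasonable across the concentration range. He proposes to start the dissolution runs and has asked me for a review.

Establish the source of the charges first, because the label OPLS-AA does not settle it. Had they been generated by LigParGen, he would effectively be using another force field, whose stronger urea charges are the suspected cause of collapse into a dense amorphous solid. Excess density would then call for a close look, and neither a good minimized cell nor a plausible cohesive energy would reassure me.

His charges are the library values, however, so that cause is absent. His crystal also kept its arrangement through a sufficiently long run in which it was free to change dimensions. Fixed-charge urea models commonly overpack the crystal by about this much, and that alone is no reason to reject one. His solutions give no sign of overbinding either.

I recommend going ahead with the present parameters. He should cut the grain from the equilibrated crystal, solvate it with the water model he has already checked, equilibrate and begin production. The write-up should state the parameter source and the density offset.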